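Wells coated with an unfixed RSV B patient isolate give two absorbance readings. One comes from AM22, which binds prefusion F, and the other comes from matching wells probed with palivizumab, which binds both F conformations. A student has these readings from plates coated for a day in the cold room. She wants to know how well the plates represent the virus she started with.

Suppose a well contains an amount N of F, with a fraction f in the prefusion form. In the linear range, the background-subtracted signals are approximately P = aNf for AM22 and T = bN for palivizumab, where a and b reflect detection efficiency.

Because T does not depend on f, strong total signal cannot establish preservation. That matters because many clinical isolates are less stable at 4 °C than at 20 °C, and a refrigerated day can sharply lower P alone.

The index I = P/(P + T) = af/(af + b) cancels N. Since a and b remain unknown, calculate I/I₀, where I₀ is the baseline index, and read it only as relative retention.

She therefore needs a fresh baseline, followed by triplicates per antibody at both temperatures after 12 hours, 24 hours and her intended duration. Evidence for plate-bound virions is lacking, so this check decides whether refrigeration is acceptable.

Meanwhile, she should start with one to two hours of coating in PBS at 20 °C and use the plates immediately, since f falls there too.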